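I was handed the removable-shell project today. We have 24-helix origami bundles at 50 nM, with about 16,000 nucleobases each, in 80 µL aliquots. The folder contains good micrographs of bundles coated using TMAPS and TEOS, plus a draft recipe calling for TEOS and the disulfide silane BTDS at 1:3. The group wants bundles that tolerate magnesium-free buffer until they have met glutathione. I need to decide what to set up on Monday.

My first instinct is that mostly BTDS should mean mostly cleavable. But that assumes both silanes join the shell equally readily. BTDS is bulky and slower, so TEOS could wrap the bundles in permanent silica first. Even five parts BTDS to one of TEOS can resist glutathione, and this draft has more TEOS than that. I'll take it out altogether.

That means I can't borrow the TEOS conditions of 15-fold excess and six hours. An afternoon with BTDS would leave the bundles unprotected, so I need much more reagent and several days.

The amount is concentration × volume × nucleobases per bundle × excess. One aliquot holds 50 nM × 80 µL = 4 pmol of bundles, or 64 nmol of nucleobases. Sixfold TMAPS is 384 nmol, and 125-fold BTDS is 8.0 µmol. My separate TEOS control needs 0.96 µmol after the same priming.

On Monday I'll add TMAPS, then undiluted BTDS, and rotate until Friday. I'll then split the product, give one half fresh 10 mM glutathione for three hours and the other plain buffer, and wash both. They go into magnesium-free Tris-acetate-EDTA for at least three hours, as do bare bundles and the TEOS control. Afterward I'll run a gel and make grids.

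I want to see only the bare and reduced BTDS bundles destroyed. If the unreduced half dies as well, I'll push dose and time further. I shouldn't worry if reduced bundles still look coated before chelation, since leftover silica doesn't necessarily protect them.

How sure am I about the draft failing? The evidence is sparse and comes from crystals, the kinetics are a presumed explanation, and other labs get mixed results. I'll spend one aliquot testing the 1:3 recipe identically, and whoever inherits these notes should repeat that check on any new shape.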